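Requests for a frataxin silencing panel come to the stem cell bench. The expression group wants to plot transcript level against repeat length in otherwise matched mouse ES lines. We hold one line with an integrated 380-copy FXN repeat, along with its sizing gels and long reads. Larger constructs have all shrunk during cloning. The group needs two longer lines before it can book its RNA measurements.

1. Cut once, about 15 bp outside the repeat, with wild-type Cas9 ribonucleoprotein. Nicking works at C9orf72 but may leave you without any longer FXN lines.
2. Screen 200 to 300 colonies by PCR, because most stay unchanged and only about 3% gain a hundred or more copies.
3. Confirm gains by long reads, and supply cut but unexpanded siblings, because flanking indels could also affect expression.
4. Check your first plate's yield before promising dates, since this rate is poorly established and other labs report mixed results.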